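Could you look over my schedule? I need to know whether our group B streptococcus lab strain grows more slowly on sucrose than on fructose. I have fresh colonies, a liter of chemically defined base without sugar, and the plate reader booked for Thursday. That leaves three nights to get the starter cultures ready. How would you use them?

The customary choice is nightly passage in defined medium, but even one such overnight can select mutants of the fatty acid repressor gene *fabT*, leaving you measuring a different genotype. Use only Wednesday night, growing three colonies separately in Todd Hewitt. On Thursday, subculture in that broth to OD600 0.4, save pellets, wash twice in your base, and start each sugar at 0.05. Let adjustment happen in the wells, omitting the first doubling or two from your fits. Finally, sequence *fabT* from the pellets and the finished cultures, since selection can continue during measurement.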